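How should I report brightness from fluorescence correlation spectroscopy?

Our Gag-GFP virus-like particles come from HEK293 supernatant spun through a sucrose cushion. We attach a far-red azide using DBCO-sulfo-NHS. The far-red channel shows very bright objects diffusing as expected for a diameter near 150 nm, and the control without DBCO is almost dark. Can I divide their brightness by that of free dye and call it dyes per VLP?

Your far-red trace describes whichever particles carry dye, including similarly sized extracellular vesicles. These can monopolise this chemistry while most VLPs stay undetected, so test that explanation first. Use nanoparticle tracking to find f = 1 − green count/scatter count. Divide control-corrected total dye by total particles to get M. Then identically label mock-transfection vesicles of matching concentration and culture history. If they carry about M/f dyes each, vesicles suffice to explain everything. Confirm by two-colour imaging, reporting double positives over all Gag-positive spots and comparing brightness, since apparently dark VLPs may hold some dye.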